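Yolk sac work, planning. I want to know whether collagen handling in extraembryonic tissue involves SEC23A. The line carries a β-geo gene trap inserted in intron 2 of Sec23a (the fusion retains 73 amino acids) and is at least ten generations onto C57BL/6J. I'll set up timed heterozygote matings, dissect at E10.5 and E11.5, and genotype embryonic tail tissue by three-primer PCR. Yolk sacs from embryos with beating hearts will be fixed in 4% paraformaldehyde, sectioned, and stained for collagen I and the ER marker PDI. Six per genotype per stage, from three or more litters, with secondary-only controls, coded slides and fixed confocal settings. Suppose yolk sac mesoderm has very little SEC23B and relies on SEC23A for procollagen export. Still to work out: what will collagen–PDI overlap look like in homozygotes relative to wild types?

Let's start with how much SEC23A we have left. The fusion keeps 73 of roughly 765 residues, too little to build a COPII coat. We could worry that splicing skips the cassette and restores normal message. To hide the defect, we would probably need tens of percent of normal protein, approaching the heterozygote's half dose. A strong splice acceptor more typically leaves a few percent or less, and we have supposed there is little SEC23B to help. Leakage might soften the phenotype, but is unlikely to erase it.

Could maternal protein cover the gap? By E10.5 we are more than ten doublings from the egg, so it has been diluted at least a thousandfold, even before turnover. That supply is gone.

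Now let's set filling against emptying. Procollagen normally leaves the ER in roughly half an hour to an hour, and this mesoderm has been making matrix for about two to three days. If export slows fivefold, the ER pool can rise severalfold within hours. Degradation would have to clear collagen almost as fast as normal secretion to conceal that, which is unlikely in cells actively laying down matrix. We therefore have ample time for a backlog at both stages.

So we expect clearly greater collagen I–PDI overlap in homozygous yolk sac mesoderm, with bright intracellular accumulations in PDI-positive, probably distended ER and weaker extracellular fibrils. Wild types should show mainly extracellular collagen with a modest ER signal, and heterozygotes should resemble them. The difference should be visible at E10.5 and at least as strong in living E11.5 embryos. We should use an antibody that recognises procollagen and measure the fraction of collagen signal inside the PDI mask within the mesoderm, since the neighbouring endoderm has abundant ER but makes little collagen I.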